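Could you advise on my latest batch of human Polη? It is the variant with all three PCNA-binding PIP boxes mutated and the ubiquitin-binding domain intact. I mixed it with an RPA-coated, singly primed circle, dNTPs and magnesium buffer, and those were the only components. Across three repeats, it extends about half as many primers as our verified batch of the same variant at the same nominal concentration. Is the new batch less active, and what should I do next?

Extension without a clamp reports the polymerase's basal activity. Good preparations of this variant do lose extension when RFC loads PCNA or monoubiquitinated PCNA, apparently because the primer end becomes obstructed. Your tubes contain neither clamp nor loader, so the straightforward reading holds: the new batch has less activity per nominal amount.

Recheck the concentration of full-length protein in both stocks. Then titrate them side by side, plot the fraction extended against enzyme concentration, and compare slopes in the linear range. If the shortfall persists at matched concentrations, purify a fresh batch.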